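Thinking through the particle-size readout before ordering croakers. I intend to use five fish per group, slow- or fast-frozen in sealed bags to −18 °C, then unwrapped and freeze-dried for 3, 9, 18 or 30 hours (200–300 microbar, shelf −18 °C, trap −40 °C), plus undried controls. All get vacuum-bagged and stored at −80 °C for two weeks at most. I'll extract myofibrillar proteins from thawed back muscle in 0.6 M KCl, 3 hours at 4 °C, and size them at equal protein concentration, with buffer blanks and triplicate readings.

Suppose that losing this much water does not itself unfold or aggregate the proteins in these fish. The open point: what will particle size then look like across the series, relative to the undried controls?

Let's start with what the instrument sees. Assuming we size by light scattering, it responds to myosin, actomyosin and filament fragments in the extract, weighted heavily towards the largest. With dehydration doing no damage, a trend needs something else that changes those particles as drying time increases.

Oxidation is a candidate, since disulfide cross-links would enlarge them and croaker contains oxidisable lipid. But at 200 to 300 microbar, even pure air would supply over three thousand times less oxygen than the atmosphere, and much of the chamber gas is water vapour. The fish are also cold, for at most 30 hours. Porous dried tissue meets air on unloading, but prompt vacuum-bagging and storage at −80 °C leave little opportunity for reaction. The three-hour cold extraction is shared by all groups. Appreciable extra cross-linking is therefore unlikely.

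What about the additional time near −18 °C? Fish myosin does aggregate in frozen storage, but generally over weeks to months, so about a day should add little. Freezing rate could matter more, because slow freezing gives larger crystals and longer exposure to concentrated salts. That would produce an offset between the slow and fast series, already present in their undried controls.

Could extraction distort the picture? We size only what dissolves, so insoluble aggregates could be missed even at equal protein concentration. Under our assumption, though, there is little extra aggregate to lose, and three hours in 0.6 M KCl should rehydrate homogenised muscle adequately.

We therefore expect particle size to stay about the same as in the matching undried controls at 3, 9, 18 and 30 hours, within fish-to-fish scatter. Slow-frozen samples may sit somewhat higher throughout, but neither series should climb. A clear, progressive increase would be evidence against our assumption that the water loss is harmless.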